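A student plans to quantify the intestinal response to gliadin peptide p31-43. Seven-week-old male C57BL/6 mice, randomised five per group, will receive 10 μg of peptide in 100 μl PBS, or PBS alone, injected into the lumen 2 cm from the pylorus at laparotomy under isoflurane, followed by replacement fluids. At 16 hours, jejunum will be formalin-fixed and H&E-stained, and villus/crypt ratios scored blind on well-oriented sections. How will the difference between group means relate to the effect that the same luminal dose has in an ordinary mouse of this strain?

If I imagine this giving a misleading answer despite healthy-looking controls, I come back to the operation, because every mouse has it. Could surgery itself shorten the villi? Anaesthesia, handling and puncture can disturb the mucosa, but the PBS group receives all three. Their independent contribution subtracts out, so they cannot by themselves create a difference between groups.

What that control cannot reveal is an interaction. Surgery might prime innate inflammation or loosen the epithelial barrier, allowing damage from a peptide that would otherwise do little. For that to overturn the result, a brief laparotomy would have to supply something that normal intestine lacks. Yet the gut is already exposed to microbial priming signals and routinely takes up some luminal peptide, and p31-43 is regarded as an innate stimulus that can stress epithelial cells without an operation. The puncture is also small and upstream of the scored tissue, while fluid replacement limits poor perfusion. I can see room for some amplification, but little reason to expect that injury is a prerequisite.

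I also wonder about transit, since postoperative slowing could prolong contact with the peptide. That could alter the size of the response, but slowing after gentle, limited handling should be transient, and it would still be a response to the peptide. Extensive bowel manipulation or clamping would worry me much more, and neither is planned.

I therefore expect the difference between means to be a reasonable estimate of the effect of that luminal dose in an ordinary C57BL/6 mouse, most likely a lower villus/crypt ratio at 16 hours, with the same direction and broadly similar size. I would report it as measured after surgical delivery, without claiming exact equivalence. Peptide and PBS gavage groups could confirm independence from surgery, although gastric passage would change the delivered dose.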